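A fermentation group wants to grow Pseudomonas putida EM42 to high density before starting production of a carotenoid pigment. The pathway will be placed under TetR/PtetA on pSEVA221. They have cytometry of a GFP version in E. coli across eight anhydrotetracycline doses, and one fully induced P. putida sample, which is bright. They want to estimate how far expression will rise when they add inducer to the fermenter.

Most people would first rescale the E. coli curve and allow a somewhat higher baseline. That assumes repression survives the transfer, which a bright induced sample cannot show.

A cell's signal is its autofluorescence, A, plus its GFP signal. Let S be the fully induced GFP signal, and let f be the fraction made without inducer. The medians are then approximately:

empty = A

uninduced = A + fS

induced = A + S

Subtracting A and dividing gives:

(induced − empty)/(uninduced − empty) = 1/f

The induced reading contains no information about f, and f depends on the host. It can be small in E. coli yet nearly one in P. putida, even at low copy number. For this construct and lineage, expect about 1-fold induction, meaning pathway expression throughout growth.

That expectation has limited support. Results vary between labs, and some cassettes sharing this name are inducible. Therefore, measure all three medians with the exact cassette and backbone in both hosts at zero, one and two hours. Separated peaks justify titration. Bright, coincident peaks mean that delayed production needs a retuned or different regulator.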